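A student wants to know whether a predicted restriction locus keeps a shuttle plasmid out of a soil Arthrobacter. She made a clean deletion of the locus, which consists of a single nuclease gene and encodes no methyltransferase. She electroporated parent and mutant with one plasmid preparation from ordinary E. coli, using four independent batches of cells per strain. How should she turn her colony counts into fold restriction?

Colonies arise when plasmid enters a cell, survives its defences and becomes established. Write transformants per microgram as E = U × B × S, where U covers uptake and establishment, S is the fraction escaping the nuclease under study, and B is the fraction escaping all other barriers. Deletion sets S to one, so

E(mutant) / E(parent) = [U(mutant) / U(parent)] × [B(mutant) / B(parent)] × 1/S.

The ratio therefore equals fold restriction, 1/S, provided U and B cancel.

B can fail to cancel when a deletion removes a methyltransferase. Lost methylation may derepress a methylation-dependent nuclease, replacing one barrier with another. This locus encodes no methyltransferase, however, so both strains keep their methylation and the ordinary comparison applies.

For each batch, divide colonies by the fraction plated and the micrograms of DNA, then take log10. Let d be the mutant mean minus the parent mean. Fold restriction is 10^d, with interval 10^(d ± t × SE), where SE is the standard error of that difference and t is the appropriate critical value. A tight interval around one means that the locus restricts this preparation little.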